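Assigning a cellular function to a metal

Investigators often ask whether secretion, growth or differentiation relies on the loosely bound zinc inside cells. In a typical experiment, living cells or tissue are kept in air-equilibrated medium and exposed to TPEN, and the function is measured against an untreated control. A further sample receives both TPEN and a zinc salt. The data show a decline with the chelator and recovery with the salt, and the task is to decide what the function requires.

These observations cannot distinguish zinc from copper. TPEN has log stability constants of 15.6 for Zn(II), 16.8 for Cu(I) and 20.6 for Cu(II). Although cellular Cu(I) appears too tightly held to be captured, oxygen converts any that reaches TPEN into Cu(II), drawing the exchange onward. In aerated buffer this can take only minutes. The direct evidence for oxygen dependence comes from buffer, and capture should weaken under hypoxia or elevated free zinc.

Supplying zinc shuts down this route. It dissociates slowly from TPEN, and also lowers the apparent Cu(I) affinity at equilibrium. Near neutral pH,

log K′ ≈ 16.8 − log[1 + 10^(7.19 − pH) + 10^(15.6 − pZn)]

where pZn is the negative logarithm of free molar zinc. At pH 7, just 1 nM free zinc weakens binding about a millionfold. Recovery is thus predicted for either metal.

The remedy is a separate test of copper with PSP-2, a membrane-permeant, Cu(I)-selective chelator with a log K of 20. Impermeant agents such as bathocuproine disulfonate cannot replace it.

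Begin with a viability pilot covering both chelators and the copper complex of PSP-2. For neurons or long exposures, start TPEN below 1 µM. Next, perform the central comparison of vehicle, TPEN, PSP-2 and PSP-2 preloaded with equimolar Cu(I) in a single experiment. Only spare capacity should go to additional doses or zinc-loaded TPEN. Where material allows, determine which metals declined by inductively coupled plasma mass spectrometry.

Three outcomes are informative. When PSP-2 reproduces the effect and copper loading abolishes it, copper is implicated, and zinc is neither established nor excluded. When TPEN alone acts despite verified copper depletion by PSP-2, zinc is more likely, but imaging or transporter manipulation must separate it from manganese and iron. When loaded chelators stay active, the effect may have nothing to do with metal removal.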